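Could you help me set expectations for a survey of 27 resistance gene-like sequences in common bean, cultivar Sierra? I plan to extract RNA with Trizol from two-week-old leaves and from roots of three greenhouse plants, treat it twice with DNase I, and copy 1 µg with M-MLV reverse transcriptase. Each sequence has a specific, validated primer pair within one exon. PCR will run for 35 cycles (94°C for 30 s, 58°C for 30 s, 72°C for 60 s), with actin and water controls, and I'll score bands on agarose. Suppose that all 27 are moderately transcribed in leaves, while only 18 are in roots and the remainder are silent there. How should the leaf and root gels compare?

Consider what a fragment of root genomic DNA experiences, since it carries all 27 sequences and your within-exon primers cannot distinguish it from cDNA. During the Trizol separation it most likely ends up in the interphase or organic phase. If it escapes with the RNA, it meets DNase I and is cut repeatedly, then faces a second digestion. To give a band, it must remain intact between both primer sites and land in the aliquot you amplify.

As a rough estimate, 1% contamination of 1 µg RNA is 10 ng of DNA, or about 16,000 haploid bean genomes. If each digestion removes 99% of amplifiable targets and a tenth of the cDNA enters each PCR, fewer than one copy of a given locus remains per tube. A clear band at 35 cycles usually needs something like tens of copies. Digestion would therefore have to work considerably worse than expected to make the silent genes look expressed. Your water control cannot reveal that, but a no-reverse-transcriptase reaction from each preparation would cheaply confirm it.

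A transcript has a different journey. Once the root is lifted and rinsed, its cell senses wounding and drying, and defence transcription can begin changing within tens of minutes. Freezing within a few minutes leaves little time for nine silent genes to switch on. Trizol then inactivates the RNases, and a moderately abundant message should reach the PCR in ample copies, with actin revealing any gross loss or inhibition.

You should see bands of the expected size for all 27 sequences in leaves and for 18 in roots, with the other nine root lanes blank, actin positive in both tissues and water negative. An occasional faint extra band should be checked against its no-reverse-transcriptase reaction. Score presence or absence, because brightness after 35 cycles says little about relative expression.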